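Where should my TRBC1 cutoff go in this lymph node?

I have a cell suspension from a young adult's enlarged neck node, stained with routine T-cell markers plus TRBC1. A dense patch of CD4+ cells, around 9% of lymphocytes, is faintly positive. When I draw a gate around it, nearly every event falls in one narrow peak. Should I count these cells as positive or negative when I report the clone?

People usually circle the faint patch, choose a cutoff and call the result monotypic, but cells selected for similar brightness will always give a narrow peak. Worse, TRBC1 on its own regularly generates spurious dim patches, in benign specimens too. Neither cutoff would establish a clone.

With your present data, write: "Dim TRBC1 staining is seen in 9% of lymphocytes. This may be artefactual and is indeterminate for clonality. Combined TRBC1/TRBC2 staining is advised."

To settle it, run both antibodies in a single tube. Drop the γδ cells and find your population through other antigens, such as altered CD3, CD5 or CD7. You need a minimum of 200 events there, and the background T-cells should separate clearly by isoform. Calculate TRBC2-positive events divided by TRBC1-positive events. Polytypic CD4+ cells typically give a little over 1, whereas restricted cells fall below 0.18 or above 5.7. Without TRBC2, consider TCR gene rearrangement testing if the clinical picture warrants it.

The artefact's cause is unsettled, and a faint patch can still contain a clone, so don't report it as normal either.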